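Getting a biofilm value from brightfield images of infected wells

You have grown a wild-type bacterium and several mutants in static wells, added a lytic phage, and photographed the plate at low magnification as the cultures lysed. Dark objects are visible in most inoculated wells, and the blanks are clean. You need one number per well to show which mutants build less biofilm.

The usual approach counts everything darker than background, but after lysis, matrix-deficient cells can form large aggregates that wild type lacks. Counting these inflates mutant biofilm and can hide a defect.

Grow a strain lacking essential matrix synthesis genes with phage, and treat whatever it forms as false positives. Set a maximum object area that rejects those objects but keeps mature wild-type colonies, apply it to every well, and sum the retained inverted intensity. If sizes overlap, label the matrix instead. Evidence across species is thin, so let this control decide whether you filter.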